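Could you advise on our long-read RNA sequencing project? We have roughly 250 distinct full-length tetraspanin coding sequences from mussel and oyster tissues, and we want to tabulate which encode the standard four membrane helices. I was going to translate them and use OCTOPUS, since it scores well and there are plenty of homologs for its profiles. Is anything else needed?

Your transcripts come from related genes, so a predictor's single blind spot can recur throughout your table. Good general scores and abundant homologs won't rule that out.

First, score several different predictors on well-characterized tetraspanins, covering your main subfamilies and using your exact pipeline. That check matters because the evidence comes from G protein-coupled receptors, where labs' rankings conflict. Then use curated topologies or a constrained consensus, weighting predictors by accuracy (0 to 1) and close homologs' experimental topology by about 20. Inspect every count other than four.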